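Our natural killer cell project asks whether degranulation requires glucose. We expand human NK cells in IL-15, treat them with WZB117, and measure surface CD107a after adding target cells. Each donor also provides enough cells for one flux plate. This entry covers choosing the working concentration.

1. Titrate 1 to 100 µM against both respiration and glycolysis, because low doses can mislead. In activated primary human CD4+ T cells, WZB117 impairs respiration from 1 µM but halts glycolysis only around 100 µM. Reports conflict, so check NK cells directly.
2. Read oxygen consumption with glutamine but no glucose, to expose effects unrelated to import.
3. Add glucose and read acidification to measure glycolysis.
4. Require strong glycolytic inhibition with unchanged respiration and viability. Since every dose may fail, plan glucose withdrawal and add-back as your fallback.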